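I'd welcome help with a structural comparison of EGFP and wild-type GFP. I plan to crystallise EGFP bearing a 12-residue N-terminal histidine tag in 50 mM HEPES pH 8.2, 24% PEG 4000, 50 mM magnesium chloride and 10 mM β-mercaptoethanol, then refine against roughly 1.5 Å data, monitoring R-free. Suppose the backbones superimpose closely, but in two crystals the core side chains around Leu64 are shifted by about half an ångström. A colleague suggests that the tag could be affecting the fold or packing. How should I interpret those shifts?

Interpret the shifts as small, real packing adjustments caused by EGFP's substitutions, chiefly F64L. The tag is very unlikely to be responsible.

Leucine is smaller than phenylalanine and differently shaped, so its neighbours should settle into slightly new positions, with the adjacent S65T change possibly contributing. At 1.5 Å resolution, coordinate error for well-ordered core atoms is roughly 0.1 Å. Half an ångström, seen in two crystals, is therefore credible against a comparably well-refined wild-type model.

For the tag to cause this, it would have to enter the core or strain the barrel enough to move buried residues. GFP's N-terminus is exposed at one end of a very rigid barrel that tolerates fusion to entire proteins, and a 12-residue extension there is usually disordered. Even if it made a lattice contact, you would expect changes at the nearby surface. Your backbones match, and the shifts cluster around the very residue that was replaced.

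You can report a conserved fold with local core repacking around Leu64, without making an untagged construct.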